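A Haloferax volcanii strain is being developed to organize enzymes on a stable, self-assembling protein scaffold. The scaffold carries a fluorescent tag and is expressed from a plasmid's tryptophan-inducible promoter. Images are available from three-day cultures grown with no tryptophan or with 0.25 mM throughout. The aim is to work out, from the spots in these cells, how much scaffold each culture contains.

Equating the share of spotted cells with protein amount could overstate the uninduced spots about tenfold. To see why, let concentration P follow dP/dt = s − (μ + k)P, with synthesis rate s, growth rate μ and degradation constant k. For a stable protein in stationary phase, both loss terms approach zero, so even leaky synthesis accumulates.

Assembly probably makes a little protein visible. Beyond that threshold, extra protein brightens cells that already score positive. Both cultures can therefore score alike, although uninduced cells hold several dim spots and induced cells hold one about ten times brighter.

Measure amount as I = mean cell pixel value − background, using common, unsaturated settings. Plot I logarithmically beside plasmid-free cells, and record spot number, size and intensity.

Restoring growth restores dilution, so regrow each culture in its own medium and image at 0, 6, 12 and 18 hours. Expect uninduced spots to clear by about 12 hours. Bright, persistent foci are probably aggregates and call for weaker or shorter induction. These expectations rest on tagged FtsZ1, so check them for the scaffold.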